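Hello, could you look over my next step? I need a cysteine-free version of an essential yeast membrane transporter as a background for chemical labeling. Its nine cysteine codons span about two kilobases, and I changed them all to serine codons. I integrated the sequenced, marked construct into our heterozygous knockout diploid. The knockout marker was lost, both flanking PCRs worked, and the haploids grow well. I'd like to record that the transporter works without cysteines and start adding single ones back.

Hold off until you have read the gene in those haploids. Cysteine codons can return during integration, using the diploid's remaining wild-type copy, while the marker and PCR checks still pass. Good growth could then reflect a retained cysteine.

Amplify and sequence the full gene from haploids of several separate transformants, and proceed only with one carrying all nine changes. If cysteines repeatedly return, bypass integration with a centromeric plasmid bearing your allele and its native promoter. Sporulate, select knockout haploids with the plasmid, sequence again, and judge growth against wild type on that same vector.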